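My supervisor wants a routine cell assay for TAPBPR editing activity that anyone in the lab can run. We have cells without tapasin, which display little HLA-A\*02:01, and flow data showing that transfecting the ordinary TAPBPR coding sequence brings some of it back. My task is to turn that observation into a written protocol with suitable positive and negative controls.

What would make this signal disappear when editing is lost? Simply adding a TN6 control will not do it. Although that mutant no longer grips folded MHC-I, its full-length form still rescues, presumably by helping immature molecules inside the cell.

So my protocol will specify TAPBPR's luminal domain on an HLA-G transmembrane anchor, which lets it travel to the plasma membrane. Every run will include the wild-type chimera, the TN6 chimera and empty vector. Our cells may behave differently, so a run counts only when wild type clearly rescues and (TN6 − vector)/(wild type − vector) is close to zero.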